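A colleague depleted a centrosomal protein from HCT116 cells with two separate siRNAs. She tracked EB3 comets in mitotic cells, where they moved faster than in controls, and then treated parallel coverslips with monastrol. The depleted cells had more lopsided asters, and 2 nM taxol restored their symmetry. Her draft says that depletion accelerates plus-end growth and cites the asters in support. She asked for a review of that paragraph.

Taxol-rescued asymmetry is usually read as faster growth, which can mislead because losing an assembly promoter can give the same picture. That danger arises when aster shape is the only evidence of direction. Here, however, she measured plus-end speed directly in mitotic cells, and speed is all she claims. The usual reading holds, and the paragraph can stand with the asters as support. Laboratories report mixed results on how well shape follows speed, so she should check in her existing data that they agree for each siRNA, and then submit.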